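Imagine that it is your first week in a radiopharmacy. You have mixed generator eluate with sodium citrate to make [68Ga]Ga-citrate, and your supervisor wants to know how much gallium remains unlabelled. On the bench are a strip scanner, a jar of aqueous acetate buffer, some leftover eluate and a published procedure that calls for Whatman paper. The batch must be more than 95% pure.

Most people would run the product on the paper and integrate the fast peak. But that assumes that all the free gallium stays behind. In this system it can divide, with part near Rf 0.2 and part near 0.95, exactly where your product goes. Nobody has established the share that moves, but if it were half, a batch of 88% purity would read 94%. Not every laboratory sees the same behaviour, so spot that leftover eluate by itself and look.

For your measurement, keep the acetate buffer and use iTLC-SG. Free gallium should now sit around 0.1, with the citrate around 0.9. Run each separately first, and insist that the eluate leaves the product region empty. Then put your boundary near 0.5, correct for background and decay, and express product counts as a percentage of the whole strip.

Finally, develop another iTLC-SG strip in acid-citrate-dextrose solution A. Free gallium and product both reach the front, so the percentage left at the origin tells you how much of the activity is colloid, which your first strip should already have counted as impurity.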